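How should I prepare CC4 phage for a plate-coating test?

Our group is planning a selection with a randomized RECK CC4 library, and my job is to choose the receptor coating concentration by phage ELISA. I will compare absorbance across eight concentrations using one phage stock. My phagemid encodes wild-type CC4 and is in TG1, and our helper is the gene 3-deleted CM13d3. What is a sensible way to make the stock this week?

Most people would grow the TG1 and superinfect it with helper, and that is the right choice for your stock.

There is a production problem with this scaffold and helper, but it concerns randomized CC4 libraries. Superinfecting F-positive cells carrying such a pool gives titers several logs below the parent's, so those libraries are electroporated into DH5alpha that already carries CM13d3. Your phagemid encodes the wild-type domain alone, which gives good titers by superinfection. Moving it to another host would only add work.

1. Pick a colony of your verified clone into rich medium with 50 µg/mL ampicillin to maintain the phagemid.
2. Grow a fresh subculture at 37°C to mid-log phase, at an OD600 of about 0.5. The cells need F pili to take up the helper, so keep them warm.
3. Add CM13d3 at the supplier's recommended ratio. Allow about an hour at 37°C with gentle shaking for infection and expression of resistance.
4. Add kanamycin to 70 µg/mL to select cells that received the helper, and grow overnight at 32°C with both antibiotics.
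5. Pellet the bacteria and transfer the supernatant, which contains your phage, to a clean tube.
6. Infect fresh mid-log TG1 with serial dilutions and plate on ampicillin. Divide the colony count by the volume of undiluted supernatant represented on that plate to get colony-forming units per mL.
7. Buffer and block the supernatant. Coat your wells at the eight receptor concentrations, block them, and include uncoated, blocked wells to measure background.
8. Add the same phage dose to every well, wash, and detect with an anti-M13 antibody. Choose the lowest coating concentration that gives a strong signal above background.

You can start the TG1 culture today and superinfect as usual.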